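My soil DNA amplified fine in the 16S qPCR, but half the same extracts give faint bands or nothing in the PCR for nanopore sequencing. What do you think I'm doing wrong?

Probably nothing much. My best bet is humic inhibitors carried over from the soil, which a short qPCR tolerates far better than a 1.5 kb full-length 16S PCR, especially if you use more template in the long reaction. Next is DNA sheared by hard bead beating, followed by too little template for the less efficient barcoded primers.

Take three failing extracts and run them neat, at 1:10 and at 1:50, alongside a good extract and a water blank. Also spike each neat extract into a reaction containing the good DNA.

If dilution helps or the spiked reaction fails, it's inhibition. Use about 1 to 5 ng of template and add BSA at 0.4 µg/µL. Stubborn extracts may need an inhibitor removal column or a more tolerant polymerase.

If the spiked reaction works, run the extracts on a gel. A smear mostly below 1.5 kb calls for re-extraction with shorter bead beating, or a shorter amplicon if no soil is left. If the DNA is intact, measure it by Qubit, since humics inflate NanoDrop readings, and increase the input if it's low. Allow about 90 seconds of extension, or whatever your polymerase specifies.

Stay around 25 to 30 cycles to limit chimeras, and use the final conditions for every sample so the communities remain comparable.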